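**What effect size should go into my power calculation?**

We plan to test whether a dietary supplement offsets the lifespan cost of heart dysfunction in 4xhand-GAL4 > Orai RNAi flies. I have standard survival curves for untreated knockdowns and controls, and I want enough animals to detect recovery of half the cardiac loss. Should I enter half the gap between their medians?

**Best answer**

That could leave you underpowered. Orai or Stim knockdown with 4xhand-GAL4 also damages wings, probably through hand expression in wing hearts, making the apparent cardiac gap roughly 2.5 times too wide. That factor is tentative, so measure your own baseline. Cut both wings off all knockdown and control flies on eclosion day, with matched handling, and enter half the difference between their median lifespans. Check the full difference against tinC-GAL4, which leaves wings healthy, and clip every group in the supplement experiment too.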